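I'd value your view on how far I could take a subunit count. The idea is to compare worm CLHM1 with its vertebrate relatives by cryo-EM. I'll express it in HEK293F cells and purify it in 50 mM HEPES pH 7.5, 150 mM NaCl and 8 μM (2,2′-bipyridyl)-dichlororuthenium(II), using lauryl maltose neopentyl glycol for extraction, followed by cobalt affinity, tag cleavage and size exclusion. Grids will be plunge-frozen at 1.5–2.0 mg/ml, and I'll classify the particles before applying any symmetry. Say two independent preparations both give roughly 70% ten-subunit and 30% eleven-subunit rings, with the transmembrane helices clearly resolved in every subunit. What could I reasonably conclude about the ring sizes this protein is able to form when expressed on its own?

A CLHM1 subunit first meets its neighbours in a HEK293F membrane, with no other worm proteins present. Any endogenous human CALHM would be far too scarce to supply an extra subunit to 30% of the overexpressed rings.

The ring then spends hours in detergent during extraction, cleavage and chromatography, losing lipids before being concentrated and frozen. Rearrangement is conceivable, but LMNG is mild, and changing ring size requires breaking extensive interfaces and resealing them. Damage during the brief exposure to the air–water interface would more likely give broken particles than ordered rings. Selective survival and picking could readily alter the proportions, but would not invalidate either count.

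Throughout purification, the protein also encounters the ruthenium complex, whose chlorides can exchange for side chains such as histidine. Could it bridge subunits into new assemblies? At 8 μM, against roughly 40–55 μM subunits on the grid, it is dilute, although fresh buffer could allow adducts to accumulate. More decisively, it meets rings that have already assembled. A bridge would tend to fix existing neighbours together rather than insert another, and even stacking two rings would leave the count within each unchanged.

With every subunit resolved, classification performed without symmetry and two preparations agreeing, the reasonable conclusion is that CLHM1 can form both ten- and eleven-subunit rings without other worm proteins, with decamers predominating in this detergent preparation. That supports comparison with similarly prepared vertebrate relatives. It does not establish a 70:30 ratio in worm membranes or show which form conducts.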